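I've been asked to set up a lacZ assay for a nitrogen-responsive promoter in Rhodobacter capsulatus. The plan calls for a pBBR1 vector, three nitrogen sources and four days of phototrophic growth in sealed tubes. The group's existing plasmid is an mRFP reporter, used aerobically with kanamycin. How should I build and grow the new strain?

I'll be asking cells to keep something expensive for many generations. Any that discard it and stay alive have an advantage. I remember that yeast CRISPR plasmids with a duplicated GAL1 promoter give large, poorly edited colonies, probably because recombination frees cells from the editing load while preserving their marker.

My freeloaders would lack the whole plasmid, so drug choice should matter. They would depress activity, and unequal loss between media could pass for regulation.

I can't rely on the red reporter's record. In Rhodopseudomonas palustris CGA009, kanamycin keeps pBBR1-mRFP aerobically but lets pBBR1-lacZ fall below one copy per chromosome, possibly by killing too weakly. Gentamicin is the default there, though its phototrophic advantage is only inferred, and my species may differ.

I'll test both drugs on wild type in illuminated tubes, time the arrest, and wait ten days for survivors on antibiotic-free plates. Then I'll pilot the real lacZ construct with the better killer, requiring more than one marker copy per chromosome by qPCR in every medium.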